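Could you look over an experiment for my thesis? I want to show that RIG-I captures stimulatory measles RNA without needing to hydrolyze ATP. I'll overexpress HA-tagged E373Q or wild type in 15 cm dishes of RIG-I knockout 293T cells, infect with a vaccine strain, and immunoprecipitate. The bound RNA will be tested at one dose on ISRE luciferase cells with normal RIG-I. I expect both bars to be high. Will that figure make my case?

Expect the E373Q bar to sit near background while the wild-type bar is high. You will get roughly triple the RNA from the mutant, but you should not count on even a third of the activity. That figure would neither make your case nor prove that capture requires hydrolysis.

The probable reason is that abundant host RNA occupies the mutant in place of measles RNA. However, E373Q signals constitutively and could hold back the infection, and the extra RNA may dilute whatever it does capture. I would organize the work this way.

First, save some of each lysate before adding beads, and keep part of each pulldown for quantifying recovered protein. Add a GFP pulldown for background, and record all RNA yields.

Second, transfect 250 ng of each RNA into 2.5×10^5 reporter cells per well in a 24-well plate, and read after 24 hours.

Third, titrate the wild-type sample, for example at 250, 125, 83 and 28 ng, topping up to 250 ng with RNA from uninfected cells. Look at the point matching your yield difference, which is 83 ng for threefold. If it is active and the mutant sample is not, dilution cannot be the whole explanation.

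Fourth, combine 125 ng from each pulldown. A signal below that of the 125 ng wild-type point suggests that the mutant's RNA inhibits the reporter.

Fifth, and most important for your claim, run measles RT-qPCR on inputs and pulldowns, dividing the pulldown values by recovered protein. Less viral RNA in the mutant lysate points to suppressed infection. Matching lysates with less on the mutant beads show reduced capture, consistent with competition. If capture matches too, you are left with dilution, inhibition or binding to viral RNA that does not stimulate.

Build the figure around those direct measurements, and use the wild-type pulldown as your source of active RNA.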